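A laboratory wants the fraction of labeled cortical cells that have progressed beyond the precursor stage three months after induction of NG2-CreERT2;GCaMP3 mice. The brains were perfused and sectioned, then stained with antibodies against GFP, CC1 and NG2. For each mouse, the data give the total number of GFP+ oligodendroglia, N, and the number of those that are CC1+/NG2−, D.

The count at each stage equals the number of labeled cells present multiplied by their probability of detection. Observed proportions therefore match true proportions when that probability is similar across stages. In live slices it is not, because native GCaMP3 fluorescence falls with maturation and myelinating cells get overlooked. Here, cells were detected with anti-GFP in fixed sections, so native brightness did not decide which were counted. Taking detection as similar across stages, the probabilities cancel. Calculate D/N for each mouse as usual, and report it as the differentiated fraction.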